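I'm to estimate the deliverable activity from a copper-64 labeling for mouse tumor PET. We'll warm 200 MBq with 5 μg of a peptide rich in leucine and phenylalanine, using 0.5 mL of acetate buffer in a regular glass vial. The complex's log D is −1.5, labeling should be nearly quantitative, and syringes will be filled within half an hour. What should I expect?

Decay comes to mind first, but half an hour against a 12.7-hour half-life costs only about 3%. What matters more is the amount of surface per molecule, since an interface can soak up a trace substance without any specific affinity. Sand beneath a soil column does this to the pollutant PFOS, whose capture at air-water boundaries makes leaching read low.

My interface would be the glass wall and my outflow the syringe, so forecasting 190 MBq could leave scans without doses.

Technetium peptide with hydrophobic residues can remain more than 80% stuck in untreated glass at this mass, even when its log D is well below zero. I can only suspect the same here, but I'll provisionally budget under 40 MBq. Counting the drained vial and its liquid will settle it. Alongside, I'll test silanized glass with 5, 15 and 30 μg, which should improve recovery. Since tumors can take up most tracer at intermediate molar activity, I'll let biodistribution decide how much of that carrier to keep.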